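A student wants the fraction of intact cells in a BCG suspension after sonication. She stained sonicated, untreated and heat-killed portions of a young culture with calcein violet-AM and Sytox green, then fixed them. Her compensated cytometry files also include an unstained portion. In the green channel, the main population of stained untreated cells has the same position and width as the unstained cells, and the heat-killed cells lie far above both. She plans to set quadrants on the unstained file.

A cell's green signal can be written as G = A + B + D, where A is autofluorescence, B is background from Sytox associated with intact cells, and D comes from dye entering through a damaged membrane.

Unstained cells report A alone, so a threshold T placed at their upper edge bounds A. Stained intact cells report A + B. Whenever B is appreciable, some exceed T although D is zero, and a healthy culture appears partly damaged. The boundary must then be drawn around the stained live cluster.

Here, however, that cluster coincides with the unstained population in both position and width. It follows that A + B is effectively A, and either control gives the same T. The heat-killed signal shows that the dye is working, so the overlap is not a staining failure.

Ordinary quadrants are therefore correct. She should set both lines just above the unstained population, apply them to every file, and calculate the intact fraction as calcein-only events divided by all bacterial events. Comparing the sonicated and untreated fractions then shows the change among the cells recovered.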